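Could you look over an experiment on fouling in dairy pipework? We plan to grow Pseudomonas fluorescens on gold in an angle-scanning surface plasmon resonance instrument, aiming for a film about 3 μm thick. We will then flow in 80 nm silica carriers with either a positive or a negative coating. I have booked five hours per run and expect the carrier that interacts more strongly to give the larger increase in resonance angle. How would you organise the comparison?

Book a longer run first, and record dip depth as well as position. In thin, day-old Staphylococcus aureus films given roughly 190 nm coated ceria-silica, the angle falls for about eight hours whatever the charge. Minimum reflectivity separates the coatings sooner, rising only with cationic particles. Your species differs and small silica particles scatter weakly, so check whether this carries over.

1. Grow films in three channels until the signals plateau. Give one positive carriers, one negative carriers and one medium alone.
2. Fit full scans for angle and minimum reflectivity, without normalising dip depth.
3. Subtract each signal's value at injection, then subtract the corresponding change in the medium channel.
4. Image hydrated duplicates by confocal microscopy at 3–4 hours, using carriers of calibrated brightness, to see whether reflectivity follows the amount at the base.
5. Keep scanning for 24–48 hours, looking for a late angle rise.

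Flat reflectivity could miss weak scatterers, as well as anything above the bottom 300–400 nm. Move to five-hour runs, judged by reflectivity, only once the images support that readout for your carriers.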